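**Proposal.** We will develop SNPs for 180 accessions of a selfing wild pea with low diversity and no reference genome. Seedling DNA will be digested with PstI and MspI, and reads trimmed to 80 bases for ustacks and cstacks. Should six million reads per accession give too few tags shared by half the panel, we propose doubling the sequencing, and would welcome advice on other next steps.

**Review.** The contingency treats a small final output as proof of insufficient input. Where software consolidates many files without reporting what it leaves behind, the shortage may arise inside the software, and further input meets the same fate.

That is a real possibility with cstacks, which can lose the majority of shared GBS tags. In deeply covered libraries its yield can even fall as reads are added, perhaps because error-bearing reads make loci appear repetitive. Doubling could spend the reserve and deliver fewer markers, a result easily blamed on the pea's low diversity.

Please make reanalysis the first contingency. Gather all per-accession consensus sequences into one artificial FASTQ, with uniform high qualities and unique names that identify the accession. Cluster this with ustacks at `-m 1`, so that a lone record counts, and `-M 1`, which suits an inbreeder. Retain tags found in 90 or more accessions. The evidence for this route comes from a few datasets and older software, so compare it with cstacks on your installation, expecting it to recover nearly all the shared tags from that program. Also specify that, after the presence filter and before Bowtie 2 alignment, tags with at least 98% blastn identity will be reduced to one representative, since alleles listed separately mask SNPs.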